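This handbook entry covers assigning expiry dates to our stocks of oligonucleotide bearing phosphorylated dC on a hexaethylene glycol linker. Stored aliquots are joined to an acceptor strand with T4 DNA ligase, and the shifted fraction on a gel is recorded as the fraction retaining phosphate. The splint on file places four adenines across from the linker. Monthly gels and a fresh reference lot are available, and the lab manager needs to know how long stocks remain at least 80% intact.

1. Replace the four adenines with two thymidines before dating any stock. Two bases match the linker's typical 19 Å reach. Four stacked adenines need about 26 Å, so even intact material mostly fails to ligate and looks degraded.
2. If extra bases are unavoidable, use thymidines, which probably loop out.
3. Confirm by time course that the fresh reference ligates nearly completely, because the geometry is only a guide.
4. Reassay stored aliquots and divide their yields by the reference yield to correct for incomplete capture. Set expiry before that ratio falls below 0.8.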